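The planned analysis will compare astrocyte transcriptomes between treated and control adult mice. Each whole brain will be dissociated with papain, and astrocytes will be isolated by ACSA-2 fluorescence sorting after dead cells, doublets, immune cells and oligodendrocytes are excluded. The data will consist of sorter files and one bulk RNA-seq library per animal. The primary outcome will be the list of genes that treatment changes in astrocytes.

Libraries will come from ACSA-2-high cells only, gated identically in both groups. Including intermediate events raises neuronal and endothelial markers despite the planned exclusions, and poor neuron survival doesn't prevent this.

Before testing treatment effects, we will compare log2 transcripts per million in every library for astrocyte markers (Aldh1l1, Slc1a2), neuronal markers (Tubb3, Snap25) and endothelial markers (Pecam1, Tie1). The narrower gate reduces both unwanted signals without eliminating them, so traces are expected. We will proceed to differential expression once astrocyte markers are confirmed strong and both other sets low.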